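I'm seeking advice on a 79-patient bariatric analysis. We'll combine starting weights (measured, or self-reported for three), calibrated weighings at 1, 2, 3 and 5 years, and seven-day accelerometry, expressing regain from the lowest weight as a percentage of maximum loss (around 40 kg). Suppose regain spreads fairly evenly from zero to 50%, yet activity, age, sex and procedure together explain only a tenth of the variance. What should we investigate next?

Let's write out the ratio: final weight minus lowest weight, over starting weight minus lowest weight. Self-report error doesn't cancel, but it enters only the denominator, in three of 79 patients. If someone understates their starting weight by 5 kg, a 10 kg regain moves from 25% to about 29%. Against our 50-point spread, with a standard deviation near 14 points, that is negligible.

We could also miss the true lowest weight between visits. Missing it by 2 kg turns 12/42 into 10/40, again about four points. We would need errors around three times that, varying across the whole cohort, to account for the unexplained variance.

Finally, we're comparing a week of activity with years of weight change. That weakens the association, so we shouldn't declare activity irrelevant. Yet even if activity supplied the whole explained tenth and we doubled it, four-fifths would remain unexplained.

So we have mostly real variation that these predictors don't capture. We should investigate energy intake and eating behaviour next, particularly grazing, loss-of-control eating, liquid calories and alcohol, alongside mood and weight-promoting medication. Appetite hormones, resting energy expenditure and pouch or sleeve anatomy come after that. Dropping the three self-reports should barely change the result.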